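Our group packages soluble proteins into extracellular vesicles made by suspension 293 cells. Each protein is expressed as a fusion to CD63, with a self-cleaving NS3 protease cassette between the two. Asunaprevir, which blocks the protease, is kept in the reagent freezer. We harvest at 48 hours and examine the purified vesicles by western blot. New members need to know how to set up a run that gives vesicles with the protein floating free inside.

A batch grown in asunaprevir can look well loaded although nearly all its cargo remains tethered.

1. Grow the producers without asunaprevir. Cleavage appears slow enough for some fusion to enter vesicles before releasing its cargo.
2. Isolate at 4°C and skip warming, because even 72 warm hours adds no appreciable release.
3. Blot for cargo beside a small culture given 3 µM asunaprevir, which marks the uncleaved fusion.
4. Calculate free/(free + fusion) for each new construct, since the evidence covers only one cargo in one cell line.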